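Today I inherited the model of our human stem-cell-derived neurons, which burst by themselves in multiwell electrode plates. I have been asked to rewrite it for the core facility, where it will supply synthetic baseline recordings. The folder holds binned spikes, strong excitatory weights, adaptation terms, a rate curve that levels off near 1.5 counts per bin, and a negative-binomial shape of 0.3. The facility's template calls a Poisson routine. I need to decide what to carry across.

My first thought is that Poisson would start fewer bursts. But the surplus variance, mean²/0.3, matters mainly on the plateau, where big counts do little and stretches of zeros can kill activity. So that noise probably finishes bursts. Keeping these weights under Poisson should give plenty of overlong bursts, and it is refitting that should make them scarce. I'll keep the weights and scale each Poisson mean by an independent Gamma(shape 0.3, scale 1/0.3) draw per electrode and bin. This is unconfirmed for our cells, so I'll measure durations and intervals both ways.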